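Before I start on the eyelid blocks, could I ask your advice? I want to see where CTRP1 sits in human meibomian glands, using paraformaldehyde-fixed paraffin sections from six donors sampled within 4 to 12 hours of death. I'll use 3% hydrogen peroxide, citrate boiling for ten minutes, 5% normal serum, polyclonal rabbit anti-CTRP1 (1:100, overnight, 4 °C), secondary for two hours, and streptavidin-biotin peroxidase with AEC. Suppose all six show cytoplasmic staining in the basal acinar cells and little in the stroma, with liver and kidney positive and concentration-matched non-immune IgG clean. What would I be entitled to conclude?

Lipid-producing acinar cells contain biotin-dependent carboxylases, and citrate boiling can expose that biotin to streptavidin. They might also bind rabbit IgG nonspecifically. Either effect, however, would appear with concentration-matched non-immune IgG. Provided that control is run on adjacent eyelid sections with identical retrieval and detection, its being clean makes both explanations unlikely, along with residual peroxidase.

Recognition of a related protein is a separate possibility that neither IgG nor positive tissues exclude. It would require a shared epitope on a protein abundant in these cells, and nothing described points to one. It is a normal limit of single-antibody staining, which a second antibody to another epitope or in situ hybridization could address.

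The basal emphasis needs some care, because mature meibocytes are filled with lipid that processing removes, leaving little cytoplasm to stain. Post-mortem change is unlikely to create the same pattern across six donors sampled at different intervals.

The result would support the conclusion that human meibomian glands consistently show CTRP1 immunoreactivity in the cytoplasm of basal acinar cells, with little in the stroma, and that this most likely represents CTRP1. It would not establish absence from mature cells, local synthesis, secretion into meibum or any function.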